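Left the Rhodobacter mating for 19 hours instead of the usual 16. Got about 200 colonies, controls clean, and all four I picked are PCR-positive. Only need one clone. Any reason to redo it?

No, there's no reason to redo it. Nineteen hours is within the normal range for an overnight Rhodobacter mating, and 200 colonies with clean controls and four positives out of four is a good result. The extra time may have produced a few more siblings, which doesn't matter when you need only one clone.

1. Streak two of the positives to single colonies on selective medium, keeping the donor counterselection. The second is just a spare.
2. Repeat the PCR on a purified colony, since leftover donor on the original plate can also give a band.
3. Grow it under selection, freeze a glycerol stock at −80 °C, and carry on with your experiment.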